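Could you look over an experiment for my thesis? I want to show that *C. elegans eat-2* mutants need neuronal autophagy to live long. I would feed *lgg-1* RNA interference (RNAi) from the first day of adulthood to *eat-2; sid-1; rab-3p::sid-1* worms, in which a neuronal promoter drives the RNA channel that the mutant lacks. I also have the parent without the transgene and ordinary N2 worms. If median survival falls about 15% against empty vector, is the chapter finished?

Not yet, because your transgene makes the gut of *eat-2; sid-1* worms sensitive to RNAi as well. Silencing autophagy genes there takes roughly a tenth to a fifth off *eat-2* lifespan, enough to cover your whole effect.

Start by hatching all three strains on RNAi against the gut gene *elt-2*, with matching empty vector plates, and see which grow poorly.

- If N2 grows normally, your RNAi has failed. Fix it and start again.
- If the parent grows poorly, the background is too leaky. Replace it.
- If your strain grows poorly while the parent is fine, the gut responds from an early age. Find another strain or give up "neurons alone".
- If only N2 suffers, you still need to look for faint or late leakage.

For that last case, I would first try silencing a fluorescent gut reporter in your strain and the parent, at the ages your survival assay covers. Use same-age worms without the reporter to correct for autofluorescence. Any additional silencing in your strain is leakage. The parent already silences gut green fluorescent protein, so trust a match only when there is signal left to lose. Don't substitute young animals or a new promoter for these checks, as neither is a proven cure.

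Next, verify that *lgg-1* RNAi does not alter the parent's lifespan. Then give it to *eat-2* worms with intestinal RNAi. A comparable loss means the gut could account for your finding, whereas no loss with confirmed knockdown counts against the gut acting alone.

Add *bli-3* (skin) and *unc-112* (muscle) RNAi to your plates, and include the intestinal strain. A *gly-19p::sid-1* gut strain responds in skin too. The *nhx-2p::rde-1* strain, built on another RNAi mutant, passes this panel, though that does not vouch for it in old age.

Until you have ruled out the gut, write that *lgg-1* is needed in neurons, intestine or both.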